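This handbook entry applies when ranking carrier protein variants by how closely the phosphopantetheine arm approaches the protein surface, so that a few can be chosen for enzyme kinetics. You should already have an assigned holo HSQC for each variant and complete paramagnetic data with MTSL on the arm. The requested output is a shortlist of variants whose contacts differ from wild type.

1. Keep each MTSL sample as its own reference. ATSL can confine the arm to two long-lived states, splitting key peaks and roughly doubling intensity ratios, which could mimic lost contacts.
2. Add fivefold excess ascorbic acid for two hours at 25 °C, because this quenches the radical while barely changing the cargo.
3. Confirm the pH and full signal recovery, then remeasure, since leftover radical understates contacts.
4. Reject references showing doubling relative to holo. Mass spectrometry misses conformers, and evidence from one protein cannot predict your variants.
5. Rank using Γ₂ = R₂(paramagnetic) − R₂(reduced), which isolates the radical's contribution.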